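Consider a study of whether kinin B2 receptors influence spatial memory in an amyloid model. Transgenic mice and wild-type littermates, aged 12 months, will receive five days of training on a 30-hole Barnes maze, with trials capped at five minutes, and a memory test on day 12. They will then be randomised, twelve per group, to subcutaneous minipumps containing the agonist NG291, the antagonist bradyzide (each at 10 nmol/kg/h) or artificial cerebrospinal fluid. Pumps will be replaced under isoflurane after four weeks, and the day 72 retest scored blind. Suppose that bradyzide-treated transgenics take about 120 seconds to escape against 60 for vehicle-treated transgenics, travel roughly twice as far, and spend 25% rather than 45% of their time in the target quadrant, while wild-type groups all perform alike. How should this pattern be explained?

My first question is whether the slower escape could reflect sedation, weakness or poor motivation. Doubling both time and distance leaves average speed about unchanged, so these mice are moving normally but taking a longer route. Slowness would have to halve their speed to explain the latency, and it hasn't. They might be exploring instead of entering a hole they have already found, but then I would still expect some preference for its location. Their 25% in the target quadrant is chance, against 45% in controls. Latency and errors before the first visit to the target would check this further.

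Next I consider whether the groups learned differently or suffered from the procedure. Treatment was randomised after training and the day 12 test, so the drug cannot have affected initial learning. Vehicle mice had the same pumps, surgery and isoflurane, and bradyzide-treated wild types were unaffected. Those points make a general toxic or procedural explanation unlikely.

I also wonder where the drug acts. Bradyzide is a potent, selective antagonist at rodent B2 receptors, but subcutaneous delivery reaches blood vessels as well as whatever brain tissue it can enter. An effect on cerebral perfusion or amyloid clearance is quite plausible. That would change the mechanism, while still being an effect of B2 blockade on memory.

I would therefore read the pattern as B2 blockade worsening long-term retention or retrieval of spatial memory in the amyloid-bearing mice. The likeliest explanation is that endogenous B2 signalling is protective or compensatory under amyloid stress, while healthy mice can do without it in this task. Whether that protection is neuronal, glial or vascular needs tissue measurements, and whether extra stimulation helps depends on the transgenic NG291 group, whose result isn't given.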